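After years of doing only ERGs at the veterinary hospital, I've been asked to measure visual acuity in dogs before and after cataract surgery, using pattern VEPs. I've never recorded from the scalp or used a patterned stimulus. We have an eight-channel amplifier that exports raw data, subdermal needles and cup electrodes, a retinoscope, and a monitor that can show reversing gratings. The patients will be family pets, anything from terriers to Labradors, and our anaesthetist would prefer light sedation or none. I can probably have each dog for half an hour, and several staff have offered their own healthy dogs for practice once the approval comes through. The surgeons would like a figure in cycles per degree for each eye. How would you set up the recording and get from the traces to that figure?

I'd record steady-state responses to progressively finer gratings and extrapolate to where the response disappears.

Place the active needle on the midline just above the occipital protuberance, with one either side, the reference on the forehead and ground on the neck. Sample at 1 kHz, filter at 1 to 100 Hz, and record a screen photodiode on a spare channel for timing.

Seat the dog, unsedated if possible, one metre away with one eye covered. Refract and correct for that distance at every visit. Show 0.5, 1, 2, 4, 6, 8, 12 and 16 cycles/degree at 80% contrast and about eight reversals/second. Collect six five-second trials each, shuffled, plus grey-screen controls. Record only while the dog looks, and save treats for breaks because chewing swamps the signal.

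Discard movement, average the trials and take the Fourier amplitude at the reversal rate, accepting peaks three times the neighbouring bins. Plot amplitude against linear spatial frequency and extrapolate the final descending limb to zero for your acuity. With fewer than three descending points, report the finest grating detected.

Test staff dogs twice to establish repeatability, expecting very roughly 5 to 13 cycles/degree. Dense cataracts may abolish the response, so try coarser gratings, then report "not measurable" and record a flash VEP. Keep pupil dilation and any sedation consistent between visits.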